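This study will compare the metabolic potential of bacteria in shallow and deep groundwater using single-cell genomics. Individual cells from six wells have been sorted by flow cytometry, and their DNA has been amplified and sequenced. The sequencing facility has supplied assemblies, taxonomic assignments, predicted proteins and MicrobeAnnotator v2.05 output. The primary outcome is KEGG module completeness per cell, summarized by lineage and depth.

The delivered KO lists will be corrected before any depth comparison. The annotator admits every hit to a KOfam profile lacking a bit score threshold, whether the protein comes from a culture or a single cell. Spurious steps can thus appear even in partial genomes, and restricting the analysis to KOfam calls would preserve them.

**Exclusion is the principal correction.** We will obtain the metadata for the facility's exact KOfam release and exclude from every cell all KOs whose threshold is not numeric. Should the facility update its software, we will check whether it already excludes or rescores them.

**Reinstatement will require rescoring.** For excluded KOs of interest, each profile will be scored against the sequences used in its construction. Only hits attaining the minimum of those scores will return. E-values alone will not suffice, since functionally different relatives can match significantly. Where rescoring is impossible, dependent modules will be recorded as unassessed.

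**Other profiles will be evaluated in two passes.** We will repeat the search with unfiltered output and first accept hits meeting their thresholds. For proteins left unannotated, we will then select hits satisfying both E ≤ 1e-5 and bit score ≥ 0.5 × threshold. An assignment will be made only when the selected hits contain exactly one distinct KO. Without this pass, a depth dominated by poorly studied lineages could appear metabolically poorer simply because its proteins are more divergent.

**Completeness will be recalculated and audited.** Each protein will contribute its accepted hit of lowest e-value. We will report values as delivered, after exclusion and after the second pass. Short modules unexpectedly complete across unrelated lineages will be traced to individual hits, and decisive calls will be reviewed through reference alignments, conserved domains and adjacent genes.

**Results will be presented as predictions.** The procedure has only computational validation, and second-pass proteins may differ in substrate. It cannot restore genes lost during amplification, so estimated genome recovery will accompany each result.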